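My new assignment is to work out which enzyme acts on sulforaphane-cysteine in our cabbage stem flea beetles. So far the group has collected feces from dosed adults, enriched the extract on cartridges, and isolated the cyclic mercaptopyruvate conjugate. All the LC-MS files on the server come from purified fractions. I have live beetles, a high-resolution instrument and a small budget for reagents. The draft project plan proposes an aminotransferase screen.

A purified fraction can contain a compound that formed during purification. Here, the hydroxy compound we isolated can arise spontaneously from a 4-amino analogue that still holds the cysteine nitrogen. Transamination removes that nitrogen, so the screen may target the wrong family.

1. Above all, I need LC-MS of fresh crude extract, with controls from a precursor-free diet. I will look for [M−H]− at 295.025 for the amino form, eluting before the hydroxy form at 296.009 on reversed phase.

2. I will reanalyze after every purification step and reinject the amino fraction over time. Its decline alongside a growing hydroxy peak would reveal conversion.

3. For NMR material, I will freeze-dry feces, extract with pure water, wash with dichloromethane to remove any co-eluting nitrile, go straight to preparative HPLC, and freeze-dry. Some will still convert. I cannot assume acid is responsible, since the amino form is detectable in crude 0.1% formic acid extracts.

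4. I will feed conjugate made with [¹³C₃,¹⁵N]cysteine to follow the nitrogen. I expect gains of four daltons for the amino form and three for the hydroxy form. Both land at nominal 299, so I will use retention times.

5. I must watch for co-eluting cysteine conjugate, which shares a nominal mass with the amino form's ³⁴S isotopologue: 297 unlabeled and 301 labeled.

6. Retained ¹⁵N would suggest oxidation to an imine followed by cyclization, making L-amino acid oxidases plausible. Before cloning, I will follow both products over time in tissue extracts, varying oxygen and keto acid supply. I will return to aminotransferases if turnover needs a keto acid and the amino form is missing even from fresh samples and short incubations.

If the precursor is there, I will draw cysteine conjugate to amino form as a proposed oxidation, and amino to hydroxy form as spontaneous, possibly during workup. I will note that hydroxy amounts may include converted precursor. This all rests on one species and one isothiocyanate. The enzyme, the amount of amino form and the share of hydroxy form made in vivo are unknown, and transamination could run alongside.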